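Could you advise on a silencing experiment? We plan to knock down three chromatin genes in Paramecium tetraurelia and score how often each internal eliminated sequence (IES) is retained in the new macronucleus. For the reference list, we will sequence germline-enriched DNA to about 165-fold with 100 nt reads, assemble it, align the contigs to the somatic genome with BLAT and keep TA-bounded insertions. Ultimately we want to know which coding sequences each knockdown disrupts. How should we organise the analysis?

Check your reference list against the unassembled reads before scoring any knockdown. An unlisted IES gets no retention score, and your pipeline will leave out roughly 5%. Among these are pairs separated by just one or a few retained bases, some in exons, so a disrupted gene could look untouched. Nested and alternative-boundary forms are missed as well.

1. Make the assembly calls as planned, saving the intermediate files and rejected insertions.

2. Map the germline-enriched reads to the somatic genome. At your depth, keep positions with more than 15 alignment ends, coverage under 300-fold and a distance of more than 500 bp from scaffold ends.

3. Only afterwards, look for TA. About 99% of these positions should have it, which is a useful test because you never selected for it.

4. List the positions without an assembly call, and follow a few dozen through assembly, repeat masking, BLAT and the filter. Send known or simulated pairs through too, with matched single IESs. It could be that BLAT joins a pair into one insertion that fails the boundary test, though pairs could also be masked or sit where contigs break or carry only the somatic version.

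5. If you see joined pairs being rejected, try dividing rejected insertions into two deletions around a retained spacer. Each must be TA-bounded, with 26 bp as a working minimum, and removing both must give exactly the somatic sequence.

6. Keep that step only if it recovers the test pairs, leaves the singles whole, and gives real splits of which a sample is confirmed by spanning reads or sequenced PCR products from independent DNA.

7. For sites absent from the contigs, begin by trying local reassembly.

Then score retention on the assembly calls plus any validated additions. Report the remaining read-only sites as candidates, and inspect the knockdown reads at those in exons before declaring their genes unaffected.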